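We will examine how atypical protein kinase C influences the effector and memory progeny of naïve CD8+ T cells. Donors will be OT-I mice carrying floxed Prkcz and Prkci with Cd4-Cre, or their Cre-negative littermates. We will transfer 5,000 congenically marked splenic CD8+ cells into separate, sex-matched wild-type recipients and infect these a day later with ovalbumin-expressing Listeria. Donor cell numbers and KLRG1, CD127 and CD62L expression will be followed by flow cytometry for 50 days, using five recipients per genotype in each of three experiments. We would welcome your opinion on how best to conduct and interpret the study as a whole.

Your donor cell loses these genes around the double-positive stage, then spends weeks in the thymus and periphery without the kinases. Could it arrive already altered? That would matter if a substantial share had become CD44-high or survived poorly. However, Cd4-Cre acts after the early developmental checkpoints, the receptor is fixed, and the donor contains no ovalbumin, so I would expect mostly naïve cells in both genotypes. A routine stain for CD44, CD62L and Vα2/Vβ5, with confirmation of deletion, should settle this. Sort CD44-low cells from both if they differ.

The cell next endures isolation and injection, and perhaps only a tenth engraft. Those few hundred cells have a day to settle into lymphoid tissue, without antigen or lymphopenia to stimulate them, so they should still be naïve when Listeria arrives. A homing defect could lower later counts, but would not readily explain changed subset proportions. At harvest, keep cells cold so that they do not shed CD62L.

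I would run the study as planned, transferring equal numbers of viable OT-I cells and sampling around days 7, 15, 30 and 50. Compare KLRG1-high CD127-low effectors with KLRG1-low CD127-high memory precursors at the peak, then CD62L-high memory later, using both frequencies and absolute numbers. A shift at similar peak expansion supports altered differentiation, whereas a uniform loss suggests impaired expansion or survival. You can attribute differences to the combined loss of both kinases in the donor cells, although claims about asymmetric division or protective memory would need imaging or rechallenge.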